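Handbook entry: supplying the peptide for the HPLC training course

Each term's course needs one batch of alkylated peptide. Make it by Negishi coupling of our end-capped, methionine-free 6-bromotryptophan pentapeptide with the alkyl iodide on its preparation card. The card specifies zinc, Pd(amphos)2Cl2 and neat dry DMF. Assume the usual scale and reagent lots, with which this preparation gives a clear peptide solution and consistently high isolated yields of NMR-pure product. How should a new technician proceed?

1. Keep the listed solvent. Bromotryptophan pentapeptides that dissolve poorly in DMF often give little product, and methionine-free ones then call for anhydrous DMSO. This peptide both dissolves and gives high isolated yields in DMF, so that problem is absent, however DMSO produces its benefit.
2. Use the card's quantities and assemble the reaction under argon, because the organozinc reagent is sensitive to air and moisture.
3. Run the whole batch in neat dry DMF and purify it as the card directs, since those conditions already supply what the course needs.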